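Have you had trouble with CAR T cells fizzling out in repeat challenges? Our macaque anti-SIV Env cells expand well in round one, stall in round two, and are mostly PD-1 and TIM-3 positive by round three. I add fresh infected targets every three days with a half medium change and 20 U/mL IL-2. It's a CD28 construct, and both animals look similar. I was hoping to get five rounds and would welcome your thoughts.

This pattern is common with CD28 CARs and most likely reflects exhaustion from continuous antigen, compounded by thin cytokine support. I'd recount CAR-positive cells each round, reset to 1:1, replace all the medium, and feed between rounds with 5 to 10 ng/mL each of IL-7 and IL-15.

Also check whether SIV is spreading into your CD4 CAR cells. Stain for intracellular p27, and add antiretrovirals if it is, confirming that targets retain Env.

PD-1 and TIM-3 also mark activation, so split the cells after round one into your current conditions, improved feeding, and a four-day antigen-free rest, then compare counts and killing. Wash before resting, since leftover virions carry Env and might keep triggering the CAR. That's uncertain for SIV, but you can check whether purified virions alone induce CAR-specific IFN-γ. If only rest helps, space challenges five to seven days apart. If five rounds remain out of reach, try 4-1BB.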